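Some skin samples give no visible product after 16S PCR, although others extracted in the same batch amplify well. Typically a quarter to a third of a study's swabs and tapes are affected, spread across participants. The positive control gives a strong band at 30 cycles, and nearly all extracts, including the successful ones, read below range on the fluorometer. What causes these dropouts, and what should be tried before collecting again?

The likeliest cause is too little bacterial template. Skin yields vary greatly between people and sites, and at 30 cycles the poorer extracts fall below what a gel can show. Below-range fluorometer readings are normal for skin, and a concentrated positive control says little about sensitivity. Next comes inhibition from adhesive, skin products or carried-over ethanol, followed by uneven extraction, such as tapes folding over and shielding cells from the beads.

To separate these, run 16S qPCR on a few failed and successful extracts, neat and diluted tenfold, alongside extraction blanks. Also spike a known template into each extract and into water. A late sample signal with a normal spike means scarce template, while a delayed spike or improvement on dilution means inhibition. The same test works roughly on a gel.

For scarce template, use 5 to 10 µl of extract per 25 µl reaction and 34 or 35 cycles, pooling duplicate or triplicate reactions. Concentrate the extract if necessary. For inhibition, dilute, add BSA at about 0.4 µg/µl, or do a magnetic bead cleanup. Use the same final PCR conditions for all samples and blanks, since extra cycles also bring up contaminants.

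An invisible product may still sequence, so quantify the indexed library before discarding it. Keep samples whose copy numbers clearly exceed the blanks, and check whether failures concentrate in one site or study group, because excluding them could bias the comparison. If you strip sequentially, check depth too, since bacterial DNA can become undetectable by about 15 strips. That limit doesn't hold everywhere, so find yours by qPCR and sample shallower if needed.

If these rescues fail, test extraction using practice samples and a dilute mock community loaded onto swabs and tapes. Poor recovery calls for better bead beating, with tapes curled adhesive side inward, and elution in 30 to 50 µl. If recovery is good, collect more material next time by swabbing a larger area firmly for 30 to 60 seconds with a moistened swab, or pooling three to five tapes.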